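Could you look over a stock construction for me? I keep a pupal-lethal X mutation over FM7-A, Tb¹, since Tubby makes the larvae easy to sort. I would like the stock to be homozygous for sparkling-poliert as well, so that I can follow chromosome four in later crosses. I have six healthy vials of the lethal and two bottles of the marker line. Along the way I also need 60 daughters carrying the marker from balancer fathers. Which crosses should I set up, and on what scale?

Normally you would cross in the marker, intercross and select homozygotes, but here the fathers needed for the final stock would die. FM7-A is a translocation in two pieces. Ts(1) carries Bar and Tubby. Ts(4) is an unmarked fourth chromosome joined to the rDNA and roughly 25–30 X-tip genes. A balancer male with two marked fourths lacks that essential tip, and his non-balancer brothers die of your mutation.

1. Rewrite your crosses with both pieces. A balancer male carrying the marker is Ts(1)/Y; Ts(4)/marker. Females can live without Ts(4), so finding poliert-eyed balancer females does not mean that the scheme is working.

2. Change balancers, which is the decisive step. Cross your females to fluorescent FM7c males and keep non-Tubby daughters, which are lethal/FM7c. Fluorescence will let you sort larvae. If you must keep Tubby, supply the X tip with the free duplication Dp(1;f)1187, which rescues the males.

3. Introduce poliert and make it homozygous in both sexes. This also clears Ts(4), which can otherwise linger unseen.

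4. Test the old and new stocks. Cross balancer females to homozygous poliert males, then backcross the balancer daughters. Do this before introducing the marker. An intact balancer gives about half poliert among balancer sons. The translocation gives essentially none, although poliert balancer daughters appear.

5. Get your 60 daughters from FM7c fathers if possible. From FM7-A fathers, the carrier fraction among daughters is p = tv/(tv + 1 − t), with t the marker's share of Ts(1) sperm and v the carriers' relative survival. Guessing 0.5 for each means screening about 180. However, t is unmeasured, and the yield could be much lower if Ts(4) segregates from the Y. Use homozygous poliert mothers so that carriers are visible, count a pilot by sex, and raise 60 divided by the lower confidence limit of p.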